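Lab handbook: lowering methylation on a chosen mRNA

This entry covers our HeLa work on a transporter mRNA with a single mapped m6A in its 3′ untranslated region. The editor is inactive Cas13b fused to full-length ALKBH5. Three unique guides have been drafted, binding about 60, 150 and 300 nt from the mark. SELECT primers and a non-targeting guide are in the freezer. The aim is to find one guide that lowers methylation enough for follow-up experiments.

1. Confirm the construct, because reach depends on it. Guides need to cover the adenosine when dLwaCas13a carries only the ALKBH5 catalytic domain on a short linker. Ours is full-length ALKBH5 on dCas13b, which is reported to act over hundreds of nucleotides or more, so that restriction does not apply.

2. Clone the three flanking guides as drafted. Their distances are reasonable for this editor, and they leave the site unpaired for an enzyme that prefers single-stranded RNA.

3. Express each with the editor, alongside the non-targeting guide. Include a catalytically inactive fusion to reveal effects of binding alone.

4. Measure the site by SELECT. Subtract the Ct of an unmethylated position on the same transcript from the site's Ct, so that changes in RNA abundance cancel. Subtract the non-targeting sample's ΔCt to obtain ΔΔCt, then calculate 2^(−ΔΔCt). Values above 1 indicate less methylation.

5. Keep the guide with the largest reproducible increase, since reported reach does not guarantee that any particular guide works.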